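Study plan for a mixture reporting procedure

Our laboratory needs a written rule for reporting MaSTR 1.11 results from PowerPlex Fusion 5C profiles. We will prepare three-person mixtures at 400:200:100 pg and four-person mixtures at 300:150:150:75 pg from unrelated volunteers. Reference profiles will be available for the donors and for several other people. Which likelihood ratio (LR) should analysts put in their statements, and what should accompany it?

Each mixture will be run at its true count and one higher, recording Simple ("sub-source") and Overall ("sub-sub-source") LRs for everyone. The higher count drives non-contributors' Simple LRs to roughly ten thousand through tens of billions, leaving Overall below or around 1. We will also test many simulated non-contributors at each count. At most a fraction 1/x should reach x, or about one in a thousand at 1,000.

The draft procedure will require Overall. Because it excludes most minor or equal donors when the count is one short and nobody is known, analysts will run every plausible count and disclose changed conclusions. How much that helps with unknown samples remains open.

Why does Simple run higher? It ignores contributor position. Overall keeps the person in a single position at every locus and only then averages across positions.

If both LRs put non-contributors well above 1, we will investigate the model. If neither does, we will confirm our version's definitions and add mixtures. If only Simple does, we will adopt the draft.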